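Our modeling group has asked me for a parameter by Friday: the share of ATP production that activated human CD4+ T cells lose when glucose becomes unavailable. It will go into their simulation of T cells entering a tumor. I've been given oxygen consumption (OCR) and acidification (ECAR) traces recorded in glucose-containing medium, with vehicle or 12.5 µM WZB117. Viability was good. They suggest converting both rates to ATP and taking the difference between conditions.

That subtraction would assign every lost unit of respiration to glucose. Yet WZB117 can suppress OCR in these cells from 1 µM, whereas complete glycolytic block takes roughly 100 µM. I could be building a drug side effect into the simulation. The evidence is limited and inconsistent, and these traces can't settle it, so I need another plate.

I'll start with glutamine and no glucose, record baseline, and follow vehicle and 1, 5, 12.5, 25, 50 and 100 µM wells for 25 minutes. My key number is final OCR over baseline, normalized to vehicle's ratio, since there is no glucose import to block yet.

Next come glucose to 1 g/L and 2-deoxyglucose to 4.5 g/L, which should reverse the ECAR rise. Using that rise, I'll calculate inhibition as 1 − ΔECAR(drug)/ΔECAR(vehicle).

A usable dose must suppress glycolysis strongly while respiration and viability match vehicle across donors, including in our usual medium. I doubt one exists. If none does, the modelers get an estimate from glucose withdrawal and add-back.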